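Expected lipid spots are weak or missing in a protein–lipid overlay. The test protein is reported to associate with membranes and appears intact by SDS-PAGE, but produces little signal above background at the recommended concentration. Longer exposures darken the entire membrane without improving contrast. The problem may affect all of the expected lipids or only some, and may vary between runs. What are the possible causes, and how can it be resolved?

The likeliest causes are too little active protein reaching the lipid, or binding too weak to survive washing. An intact gel band does not establish folding, and longer exposure cannot rescue poor contrast.

First, run a known binder, such as GST-tagged PLCδ1 PH domain against PI(4,5)P2, and dot your protein directly onto spare membrane.

1. If the direct dot is weak, detection is at fault. Replace the antibodies or substrate, and keep azide away from HRP.
2. If both controls work, suspect the protein or binding conditions. Use a fresh, centrifuged aliquot, try 0.5 to 5 µg/mL overnight at 4°C, shorten the washes and supply any required cofactor, such as calcium.
3. If you block before adding protein, the blocker may be covering the small lipid head groups. Put the dried membrane straight into fresh blocking buffer already containing the protein. The benefit is uncertain for any given system, so image it beside a pre-blocked strip given the same protein incubation.
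4. If the known binder also fails, or particular spots vary between runs, suspect degraded or poorly deposited lipid. Spot fresh, fully dissolved stocks and dry for an hour in the dark.
5. If background dominates, block with 3% fatty-acid-free BSA, dilute the secondary antibody further and keep the membrane wet. Milk is an alternative, but can mask some interactions.

If the controls work but the spots remain weak, switch to liposome co-sedimentation or flotation, with PC-only liposomes as the negative control. Many proteins need a bilayer, curvature or several lipids together, and some associate with membranes through another protein, so a blank overlay does not exclude membrane binding.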